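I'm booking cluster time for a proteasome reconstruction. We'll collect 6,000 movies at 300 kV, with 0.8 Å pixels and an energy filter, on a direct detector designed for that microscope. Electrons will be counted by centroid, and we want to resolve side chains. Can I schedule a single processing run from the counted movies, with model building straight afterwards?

Your schedule depends on accepting each event's average position as final. Averages get dragged by uneven tails, and when electrons are much slower than a sensor was built for, large events with such tails become common, probably through backscatter. At 120 kV, events of five or more pixels do better at their brightest pixel, and best spread evenly, which can justify recounting and starting again.

You, however, will be at the detector's intended 300 kV. Large events are a small minority there, special handling gains little, and spreading every event makes things worse. Book the single run, use the ordinary centroid counts, and go on to model building.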